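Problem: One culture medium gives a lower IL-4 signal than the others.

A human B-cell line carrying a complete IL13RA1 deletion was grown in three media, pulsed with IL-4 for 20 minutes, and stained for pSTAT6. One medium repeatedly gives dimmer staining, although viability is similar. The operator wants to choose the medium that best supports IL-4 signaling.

Take the difference at face value. Early pSTAT6 can overrate function when donors vary in a truncated IL-13Rα1 that activates STAT6 but suppresses later responses. Such comparisons need next-day CD23 induction over a matched untreated culture. This line lacks the gene, so it makes neither receptor form, and IL-4 acts through the common gamma chain receptor.

For each medium, subtract the unstimulated median pSTAT6 fluorescence from the stimulated median. Average across independent runs, and choose the medium with the largest reproducible increase.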